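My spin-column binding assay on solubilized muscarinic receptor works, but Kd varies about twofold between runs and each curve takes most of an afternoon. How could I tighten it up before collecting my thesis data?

I would first confirm equilibrium, then standardize the separation and free ligand concentration. Twofold scatter is common, and these usually account for most of it.

An afternoon may be too short. NMS binding to digitonin-solubilized M2 can peak early, then fall for hours, apparently as sites shift to lower affinity, so five dissociation half-lives can mislead. Your preparation may differ, so follow binding below, near and above Kd from ten minutes to 21 hours or longer. A stable, nonzero plateau favors equilibration, whereas continuing loss suggests inactivation. Incubate to that plateau, which for such M2 extracts at 30 °C means about 15 hours with NMS or 30 with QNB.

Use identical bed volumes, prespins and loads, for example 100 µL on 2 mL of Sephadex G-50 equilibrated in cold detergent buffer. Chill samples, load in small batches and spin immediately.

Keep bound ligand below about 10% of that added, or fit a depletion model. With NMS or QNB, changes in receptor input can easily shift apparent Kd. Count each ligand dilution, hold detergent concentration and temperature constant, and use single-use aliquots of one receptor preparation, provided it survives freezing.

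To save time, prepare columns the day before and use eight concentrations in duplicate, spanning 0.1 to 10 times Kd. Measure nonspecific binding with 1 to 10 µM atropine at just three or four concentrations, then fit total and nonspecific binding together. If handling still dominates, try 96-well desalting plates, checked against your columns.

Finally, run the same preparation on three days and compare pKd values. Agreement within about 0.15 log units is good enough to start collecting data.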